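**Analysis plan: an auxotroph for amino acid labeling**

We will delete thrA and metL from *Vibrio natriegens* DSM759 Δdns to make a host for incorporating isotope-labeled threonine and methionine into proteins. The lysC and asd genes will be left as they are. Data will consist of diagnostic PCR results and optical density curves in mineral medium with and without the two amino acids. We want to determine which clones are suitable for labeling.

Most people would delete the genes on supplemented medium and then test for dependence, and that is correct here. Feeding fails to deliver mutants when the last active aspartate kinase or Asd is removed, cutting off diaminopimelate (DAP) synthesis, although evidence for that is limited to this background. Our strain keeps LysC1, LysC2 and both Asd enzymes, so it continues making DAP. A mutant lacking ThrA and MetL grows when given threonine and methionine.

We will therefore supply each amino acid at 0.2 g/L and confirm both deletions by PCR. Confirmed clones will be washed to limit carryover, then inoculated into mineral medium with and without the pair. The parent will be grown in both conditions as a control.

For each culture, we will report final density and growth rate, calculated as the slope of the natural logarithm of blank-corrected optical density against time during exponential growth.

No DAP or advance complementation is required. Clones that carry both deletions and grow only with the supplements will proceed to labeling.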